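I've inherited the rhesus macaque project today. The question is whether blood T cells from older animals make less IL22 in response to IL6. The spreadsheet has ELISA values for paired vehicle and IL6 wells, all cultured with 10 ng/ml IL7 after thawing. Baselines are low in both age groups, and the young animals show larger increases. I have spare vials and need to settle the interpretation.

A cytokine that induces almost nothing alone can still amplify another. IL7 can do that for IL6, so my baseline-subtracted age difference might reflect IL7 responsiveness. With support from only one mouse line, that needs testing here.

I'll wash cells from each animal and run vehicle and submaximal IL6, with IL7 either omitted or restored. Subtracting the IL6 increment without IL7 from the increment with it gives the interaction. I'll also normalize to live counts and check a positive control, since older cells might tolerate withdrawal worse. Then I'll compare ages within each arm.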